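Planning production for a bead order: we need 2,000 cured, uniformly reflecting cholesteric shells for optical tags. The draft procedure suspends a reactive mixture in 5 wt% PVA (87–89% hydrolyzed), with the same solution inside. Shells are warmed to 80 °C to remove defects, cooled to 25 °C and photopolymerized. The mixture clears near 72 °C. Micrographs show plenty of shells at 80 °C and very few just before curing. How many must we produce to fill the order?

The warming step carries fluid shells past clearing in partially hydrolyzed PVA. Such shells can look healthy while hot and burst within seconds of becoming cholesteric again. Scaling production to cover that loss would waste material and still give poor reflectors, so correct the procedure before estimating yield.

1. Measure the clearing onset, Tc, of the complete reactive mixture. Added monomers shift it, and every later choice depends on it.
2. For this order, replace the 80 °C step with annealing well below Tc, and keep the present PVA. Cleared shells return with randomly oriented helices that reorganize very slowly. Also avoid the last few kelvin below Tc, where this grade changes anchoring and produces focal conic domains.
3. If another product requires clearing, use 5 wt% PVA of at least 98% hydrolysis in both aqueous phases, dissolved at 90–95 °C. This preserves the shells, though not their uniform color, and removes most or all of the anchoring change. Longer chains of the old grade will not save them.
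4. Take a small sample through the entire revised program, counting intact shells before and after. Survival evidence is qualitative, comes from one family of short-pitch mixtures and does not establish repeated cycling, so your own counts must set the yield.
5. Whenever a program crosses Tc, approach it at about 0.3 K/min and start filming before cooling, because rupture is easy to miss. Isolated birefringent islands are a warning sign. If shells burst, raise the hydrolysis before altering the ramp.
6. Cure the sample and calculate y, the number of intact, uniformly reflecting beads divided by the starting number of shells. Counting survivors alone would overstate the usable yield.
7. Produce at least 2,000/y shells, with a margin for counting uncertainty and handling. Recheck y whenever the mixture or thermal program changes, since either can alter whether the shells clear.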